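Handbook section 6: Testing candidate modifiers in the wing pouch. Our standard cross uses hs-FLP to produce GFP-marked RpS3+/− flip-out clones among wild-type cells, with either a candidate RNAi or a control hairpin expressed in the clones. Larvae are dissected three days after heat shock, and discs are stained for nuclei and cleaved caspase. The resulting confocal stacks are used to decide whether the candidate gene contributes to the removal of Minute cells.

1. **Sort larvae by sex before dissecting, and never pool the measurements.** Male gonads appear as large clear ovals in the posterior fat body. Minute coverage is so much lower in males that the two distributions may barely overlap, and an uneven mix can imitate rescue or enhancement.
2. **Run same-sex controls with every heat shock.** Coverage varies between batches even within one sex.
3. **Record GFP area divided by pouch area.** This normalisation does not remove the sex gap.
4. **Score death separately through the whole stack.** Dying cells tend to lie basally. Calculate the apoptotic fraction of losers within two cell diameters (about 8 µm) of winners, and then in clone centres. Border death does not detectably differ by sex.
5. **Read the two outcomes together.** Reduced coverage with unchanged border death suggests altered growth, while blocking apoptosis need not raise coverage.
6. **Check induction if in doubt.** Expect the gap to persist with autosomal FLP and to be absent in neutral clones, which argues against X-linked FLP dosage.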